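## Briefly drained PEG leaves silicone water-repellent

You can make hydrophilic silicone by forming a skin on liquid polyethylene glycol (PEG-400) with low-pressure plasma, casting PDMS over it and peeling. Briefly drained layers deeper than about 50 μm form incomplete skins, and the peeled faces wet like bare silicone, with water contact angles near 115°. Simply pouring off the excess therefore wastes the casting. Layers drained under vacuum to about 20–30 μm give angles of about 20° or less.

One possible, unconfirmed explanation is that, in shallow liquid, the skin's wrinkles rest on the dish floor for support. Alternatively, longer vacuum draining may remove gas or water that disrupts the skin. The procedure below works either way.

## Drain under vacuum for an hour

1. Activate a 54 mm dish with Ar/O2 plasma, a workable way to spread PEG, and weigh it.
2. Add 2.5 g of PEG-400. Drain under vacuum for 60 minutes, with the opening facing downward at about 35°.
3. Reweigh to estimate depth, dividing the remaining PEG mass by floor area and density (1.123 g/cm³). Expect about 15–25 μm, and drain longer if it exceeds 30 μm (3.4 mg/cm²). Reaching this depth without the vacuum step may not suffice.
4. Apply 50 W argon plasma for 10 minutes. Deposit about 200 nm of ethylene plasma polymer (16 sccm, 30 W, 1 minute at 0.2 mbar, then 9 minutes at 0.1 mbar). Repeat the argon treatment for 15 minutes.
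5. Look for a closed, matte skin before casting.

Strong wetting lasts at least a week but weakens over months.

## If you want to skip draining

Hold 20 and 150 μm layers level under vacuum for at least an hour, until their masses stabilize. Coat them alongside undegassed 150 μm layers, then cast, peel, rinse and measure contact angles. If only shallow layers work, control depth and keep the vacuum step; this does not prove floor contact. If degassing rescues deep layers, control vacuum time. If all work, skip long draining. If none work, check the plasma and casting.

## When to change the plasma instead

The draining effect holds for PEG-400 with both Ar/O2 and ethylene plasmas. It isn't established for other liquids, dishes, reactors or backings, or for depths below about 15 μm or between 30 and 50 μm.

Even after an hour of vacuum draining, Ar/O2 skins wet well but stay patchy, and 50 nm ethylene films wet only moderately. In those cases, switch to the 200 nm film.

If you need a skin that transfers to silicone, drain under vacuum for an hour before adjusting the plasma.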